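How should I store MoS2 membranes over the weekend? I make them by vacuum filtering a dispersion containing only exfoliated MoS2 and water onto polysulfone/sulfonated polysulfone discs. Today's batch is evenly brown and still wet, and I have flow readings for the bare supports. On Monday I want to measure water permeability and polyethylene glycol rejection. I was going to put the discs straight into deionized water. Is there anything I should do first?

Go ahead and put them straight into water.

Immediate immersion can cause trouble when a coating is built by alternately dipping this kind of support in a polycation and MoS2. Electrostatic attraction may not hold that fresh film, so it gets a brief partial drying first. It tolerates the treatment because the polycation acts as a spacer between the sheets.

Your films are vacuum filtered from MoS2 and water alone. They were not assembled with a polycation and contain no spacer. Drying would restack the sheets irreversibly and cut their permeability, so ordinary wet handling is right.

1. Release the vacuum as the last free liquid disappears, without drawing air over the film for longer than necessary.
2. Lower each disc gently, coated side up, into deionized water and cover the container. Store a bare support the same way.
3. On Monday, inspect the discs for handling damage as you would any membrane, and mount them while wet.
4. Run pure water at your working pressure until the flow is steady.
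5. Collect permeate over a timed interval. Calculate permeability as volume/(area × time × pressure). Using liters, square meters of exposed membrane, hours and bar gives L/m²/h/bar.
6. Repeat with the bare support to see how much the coating restricts flow.
7. Switch to the polyethylene glycol feed, stir it, and wait until the permeate concentration stops changing. Early samples can exaggerate rejection because some solute adsorbs.
8. Calculate percent rejection as 100 × (1 − permeate concentration/feed concentration). Report it together with permeability, since fast flow alone does not establish that a membrane is intact.

Keep the surface covered with liquid whenever you change feeds, and record the storage time with your results.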